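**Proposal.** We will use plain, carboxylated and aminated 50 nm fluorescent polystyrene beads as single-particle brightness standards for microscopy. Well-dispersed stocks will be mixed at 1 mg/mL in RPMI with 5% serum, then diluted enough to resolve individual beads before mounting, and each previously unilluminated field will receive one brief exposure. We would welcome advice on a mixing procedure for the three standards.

**Review.** Photobleaching is the usual concern, but one brief exposure per fresh field largely removes it. I would think harder about seeking one procedure for three materials, since a treatment within one candidate's tolerance can exceed another's. In brain-injured mouse pups, semaglutide can look ineffective at a dose that suits a related drug, probably because it causes low blood sugar.

Here the dose is mixing energy. Any clusters it creates could be counted as single beads, making that standard too bright and later particle counts too low.

In particular, sonication that disperses plain and carboxylated beads well can aggregate aminated beads in this medium. Vortexing alone initially keeps most of them separate, despite their near-zero zeta potential. Please compare vortexed and sonicated portions of each by light scattering before attributing clusters to serum. Adopt the gentler method wherever it yields one main peak and a polydispersity index of roughly 0.2 or below, verify single beads by electron microscopy, and make the aminated standard immediately before use.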